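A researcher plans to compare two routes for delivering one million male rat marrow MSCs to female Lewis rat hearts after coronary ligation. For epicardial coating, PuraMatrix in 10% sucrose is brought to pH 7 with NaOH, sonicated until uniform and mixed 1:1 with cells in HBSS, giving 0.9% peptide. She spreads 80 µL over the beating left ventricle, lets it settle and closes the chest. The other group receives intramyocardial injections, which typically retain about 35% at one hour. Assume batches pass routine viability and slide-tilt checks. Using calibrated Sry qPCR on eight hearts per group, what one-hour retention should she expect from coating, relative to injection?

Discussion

The injection benchmark is 35% of one million, or about 350,000 cells. Coating avoids needle-track leakage and venous washout, so it could do better, but only if the gel is still attached when the heart is removed. Sry qPCR counts male DNA in the harvested tissue, and cells sitting in intact gel elsewhere in the chest count as lost.

The assay itself should not tilt the comparison much. The recipients are female, the signal is calibrated, and one hour is too short for proliferation, rejection or much clearance of dead-cell DNA. Acid injury is also an unlikely cause of loss, since the peptide is neutralized and the batches pass viability checks.

The order of preparation matters more. PuraMatrix is normally an acidic solution that gels on meeting salt and neutral pH, which lets it set in close contact with tissue. Here it is neutralized first, broken up by sonication and mixed with saline medium before reaching the heart. The fragments can reassemble, but what she spreads is largely a soft, preassembled gel with no specific means of bonding to the epicardium. Passing a slide-tilt test shows that it supports its own weight on a stationary surface, which is a much easier task.

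Next comes the mechanical load. Spread over one to two square centimetres, 80 µL forms a layer roughly half a millimetre thick. It rests on a wet, naturally slippery surface beating around 350 times a minute, and after closure the lung and chest wall rub against it for some 20,000 beats. Most cells are suspended too far from the tissue to attach within that hour, so they go wherever the gel goes. Substantial shedding is therefore the main risk.

She should expect coating to retain roughly 15%, about 0.4 times the injection value, with a plausible range of 5% to 30% and considerable variation between hearts. That coating will fall below injection is a moderately confident prediction, since adhesion has not been measured directly.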